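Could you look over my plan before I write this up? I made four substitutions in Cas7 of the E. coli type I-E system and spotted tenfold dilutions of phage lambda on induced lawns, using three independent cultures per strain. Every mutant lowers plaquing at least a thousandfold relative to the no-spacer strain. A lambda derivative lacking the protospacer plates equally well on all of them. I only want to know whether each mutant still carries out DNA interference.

Go ahead with your plaque data. They would mislead if a mutant showed no protection, because weak interference can be invisible in plaques. You would then transform pre-induced cells with target, escape-mutant and empty plasmids before calling it dead. All four of yours protect, however, and the untargeted phage shows that the effect is specific.

For each culture, divide the titre on the mutant by the titre on the no-spacer strain. Report the mean log10 ratio with its confidence interval, and conclude that all four retain interference. No further assay is needed.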